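Anyone who takes every halfmer, a messenger RNA carrying a spare small ribosomal subunit, as a product of ribosome splitting will underestimate how well splitting has been blocked. Drug-stalled cells make halfmers even without the splitting factor ZNF598, possibly because stalled initiation complexes sediment in the same place.

Likewise, the enzyme SOD1 fused to green fluorescent protein runs almost with a mouse cell's own SOD1 on native gels, since charge and shape matter as well as mass. The fusion gets credit for host activity. Each position has more than one possible source.

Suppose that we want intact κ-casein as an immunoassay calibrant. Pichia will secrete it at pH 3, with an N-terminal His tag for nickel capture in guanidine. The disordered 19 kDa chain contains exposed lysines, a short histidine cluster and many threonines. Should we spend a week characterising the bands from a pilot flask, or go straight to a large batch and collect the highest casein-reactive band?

The second route lets position stand for identity, which fails when opposing changes bring different molecules to the same place. Here the counterpart of the host enzyme is a piece of casein itself, shortened by proteases but slowed by O-mannosylation. The calibrant could lack the very epitopes it must supply. Switching to a tdTomato fusion separates the SOD1 bands, but merely moving this band would not reveal what it contains.

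Take the pilot route. A glycosylated fragment can run at twice the intact protein's calculated mass, and can bind nickel in guanidine without its tag, probably through native histidines. Express versions tagged at opposite ends, and compare anti-tag with anti-casein blots. Edman sequence every major band, including the highest. Allow 110 Da per residue from the observed start to the construct's end for the maximum polypeptide mass, and scale up only a species shown to retain both ends.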